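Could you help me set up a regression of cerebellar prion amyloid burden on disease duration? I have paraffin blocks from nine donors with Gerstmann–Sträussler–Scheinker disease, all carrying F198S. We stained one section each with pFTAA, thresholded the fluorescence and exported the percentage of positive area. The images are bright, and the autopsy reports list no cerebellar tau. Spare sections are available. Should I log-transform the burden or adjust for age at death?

Remeasure the burden before fitting anything. In F198S cerebellum, pFTAA can leave genuine prion protein (PrP) amyloid cores dark while lighting a surrounding rim, probably amyloid-β (Aβ). Your regression could therefore describe Aβ, even without tau. The totals could be too high or too low, so neither transformation nor age adjustment will rescue them.

For each donor, stain neighbouring sections with thioflavin S, pFTAA, a mid-region PrP antibody and an Aβ antibody. Keep formic acid off the dye sections, and include known pFTAA-positive tissue. Find the cores using thioflavin S and PrP, then check whether your original threshold captures them or their surroundings.

Use thioflavin S for the new masks, trimming away Aβ-positive rims, which it also stains. Your outcome is 100 × confirmed core area / sampled tissue area. Keep total PrP staining separate, since it includes nonamyloid deposits.

The evidence for this behaviour is limited and qualitative, so test any rims by Aβ double labelling. Then plot the corrected burden against duration, one point per donor, and choose your model.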